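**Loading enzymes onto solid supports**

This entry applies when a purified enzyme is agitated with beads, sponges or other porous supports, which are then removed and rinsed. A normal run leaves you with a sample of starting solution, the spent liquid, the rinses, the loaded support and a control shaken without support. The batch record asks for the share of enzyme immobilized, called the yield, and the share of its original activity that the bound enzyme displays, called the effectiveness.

Most people first subtract the final activity in solution from the initial activity and call the difference bound, especially if the control is stable. However, agitation with the support present can inactivate dissolved enzyme even when the control loses nothing. The subtraction can then roughly double the yield and halve the effectiveness, with the worst distortion at low binding. Always calculate both entries from a protein balance.

1. **Determine total protein and total activity at the start (P₀, A₀).** Their ratio, a₀ = A₀/P₀, tells you how many units each bound milligram should supply.
2. **Repeat both measurements on the spent liquid plus rinses (P₁, A₁).** Enzyme that washes off is not immobilized.
3. **Blank the protein assay with buffer agitated with support, and inspect for precipitate.** Shed material can disturb the reading, and precipitated enzyme would be scored as bound.
4. **Measure the total activity of the rinsed support (A_obs).** Keep the assay conditions identical so that the units are comparable.
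5. **Compare A₁/P₁ with a₀.** Binding does not change this ratio, so a decrease larger than replicate scatter signals inactivation in the liquid.
6. **Enter yield = (P₀ − P₁)/P₀.** Inactive enzyme in solution still registers as protein and is correctly counted as unbound.
7. **Enter effectiveness = A_obs/[(P₀ − P₁) × a₀].** This judges the support only against the enzyme it took up. Dividing by A₀ − A₁ is equivalent only when specific activity holds steady.
8. **Mark activity-only figures as apparent.** Without protein data, they give a ceiling for yield and a floor for effectiveness.
9. **If step 5 shows a loss, test gentler agitation.** Compare activity per gram of support too, since less damage need not mean a better catalyst.

Do not apply these formulas to crude extracts, where binding may be selective. It is not established how widely this inactivation occurs, so check each new pairing of enzyme and support.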